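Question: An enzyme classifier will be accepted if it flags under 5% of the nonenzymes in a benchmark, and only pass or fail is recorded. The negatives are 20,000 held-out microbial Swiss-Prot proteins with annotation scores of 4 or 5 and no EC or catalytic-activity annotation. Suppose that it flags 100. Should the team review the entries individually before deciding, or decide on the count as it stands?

Model answer: These negatives are defined by an absent label, so some are probably unlabelled positives. Even well-annotated proteins can be enzymes without having either annotation, and correct calls on them tend to raise the apparent false-positive rate. That could fail a good classifier whose result lay near the limit.

Here the observed rate is 0.5%, a tenth of the limit. Take the worst case, in which all 100 calls are real errors and hidden enzymes merely pad the denominator. The true rate would reach 5% only if 18,000 of the 20,000 were enzymes. Even if half were, it would be just 1%.

The team should decide on the count as it stands, and record a pass.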